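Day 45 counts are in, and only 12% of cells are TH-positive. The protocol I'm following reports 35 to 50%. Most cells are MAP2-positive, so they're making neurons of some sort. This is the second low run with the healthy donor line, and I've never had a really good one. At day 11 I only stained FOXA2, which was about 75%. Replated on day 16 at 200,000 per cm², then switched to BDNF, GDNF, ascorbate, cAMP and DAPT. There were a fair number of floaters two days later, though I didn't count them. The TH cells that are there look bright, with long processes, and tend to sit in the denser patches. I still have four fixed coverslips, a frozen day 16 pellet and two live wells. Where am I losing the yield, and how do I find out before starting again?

My best bet is patterning, since FOXA2 alone doesn't establish midbrain identity. Check in this order:

1. Run qPCR on the pellet for EN1, LMX1A, OTX2, BARHL1, PITX2 and HOXA2, ideally against a colleague's good batch. Low EN1 with high BARHL1/PITX2 calls for more CHIR, and HOXA2 for less. Stain two coverslips for TH/FOXA2/LMX1A, where few FOXA2/LMX1A double positives would also implicate patterning.
2. If identity holds, suspect replating losses, given the floaters. Try 400,000 to 800,000 per cm² with 10 µM Y-27632 overnight.
3. Slow maturation is least likely. Stain the live wells at day 60 to see whether TH rises.

If it's still unclear, pilot CHIR in 0.1 to 0.2 µM steps beside a proven line, checking EN1/LMX1A at day 16 before continuing. Stopping Hedgehog stimulation after about a week can also leave EN1 low despite good FOXA2, so if that fits, add an arm with purmorphamine through day 16.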